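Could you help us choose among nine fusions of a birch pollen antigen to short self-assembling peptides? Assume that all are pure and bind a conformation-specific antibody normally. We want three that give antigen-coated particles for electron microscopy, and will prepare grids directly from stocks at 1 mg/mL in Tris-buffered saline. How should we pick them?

Most people would worry that fusion has misfolded the antigen, but normal antibody binding makes that unlikely.

The subtler issue is that a quick screen will decide what gets examined at all. That loses good candidates whenever they can succeed without the screened property. An RNA-binding protein, for instance, can be missed by reading only its expected gel band when a minor, slower form does the binding. Likewise, a peptide fusion can look monomeric by light scattering yet immunize much better than unfused antigen, possibly by assembling in tissue.

Your candidates, however, succeed only by forming particles in the very stock you can measure. Run dynamic light scattering on those stocks, confirm by size exclusion with multi-angle light scattering, and put the three with the most uniform particles on grids.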